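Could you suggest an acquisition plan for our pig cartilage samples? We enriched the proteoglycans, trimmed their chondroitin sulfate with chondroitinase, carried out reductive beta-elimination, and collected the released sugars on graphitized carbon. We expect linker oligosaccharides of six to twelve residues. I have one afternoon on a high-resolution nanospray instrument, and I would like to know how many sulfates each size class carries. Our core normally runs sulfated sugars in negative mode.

Use negative mode, as your core does. That choice becomes costly with glycopeptides, because their peptides sequence poorly as anions. For those, one gentle positive run can supply the peptide from fragments and the sulfate count from the intact precursor. Your beta-elimination removed the peptides, however, and free sulfated sugars ionize well as anions.

Keep the source soft, correct for adducts, and obtain each neutral monoisotopic mass M. For reduced, unsaturated chains with k disaccharides beyond the hexasaccharide, calculate (M − 1013.3071 − 379.1115k)/79.9568. Choose the k giving a whole number, which is your sulfate count.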